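A pig's nasal swab can be rich in influenza virus and still give no product with universal subtyping primers. Another viral gene amplifies from the same sample, so the probable fault is a poor fit between swine lineages and primers validated mostly on bird strains. Primers matched to local lineages recover many such samples.

More generally, a negative result may mark the limit of what a probe recognises. A second way of detecting the target helps to separate this from true absence.

**Worked case**

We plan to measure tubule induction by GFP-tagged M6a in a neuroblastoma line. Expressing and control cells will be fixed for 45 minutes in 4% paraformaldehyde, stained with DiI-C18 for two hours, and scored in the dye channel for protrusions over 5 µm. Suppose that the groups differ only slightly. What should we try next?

The weak result would rest on one probe, applied to structures unlike those it usually labels. DiI stands where the universal primers stood, and the tubules are the lineage it may miss. The GFP supplies the second route to detection. Although no sequence matching is involved, the outcome is similar: DiI can fill M6a tubules poorly, so some disappear and others fall below the length cutoff. Strong induction could be mistaken for weak.

First retrace the same cells in the GFP channel, especially the longest tubules. If staining is responsible, the tag should continue beyond the dye. Then repeat the comparison using the tag, with a non-tubulating, GFP-tagged surface protein as control. Do not count on extra DiI helping. The better shared stain is NBD-C6-sphingomyelin, which requires red constructs because it overlaps GFP. Finally, compare tagged protrusions live and fixed in both groups, and measure live if fixation reduces their number or length.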